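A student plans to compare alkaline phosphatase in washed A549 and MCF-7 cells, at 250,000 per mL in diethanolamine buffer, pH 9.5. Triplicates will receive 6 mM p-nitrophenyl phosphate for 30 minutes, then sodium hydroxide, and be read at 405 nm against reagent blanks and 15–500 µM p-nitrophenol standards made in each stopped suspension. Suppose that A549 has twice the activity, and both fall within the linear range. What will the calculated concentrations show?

Alkaline phosphatase releases p-nitrophenol from the substrate, and sodium hydroxide stops the reaction while leaving the product as its yellow anion. Within the linear range, the amount formed in 30 minutes is proportional to enzyme activity.

Cells and debris left in the sample could scatter or absorb light at 405 nm, and a reagent blank would not remove that contribution. To distort the comparison, however, the effect would have to differ between the samples and their standards. Here, each line's standards are made in its own stopped suspension, so any added absorbance appears in the intercept of that line's calibration curve, and any effect on the colour response appears in the slope. Reading each sample from its matching curve accounts for both. The reagent blank covers colour from the substrate itself.

With equal cell densities and incubation times, the calculated p-nitrophenol concentration for A549 will be about twice that for MCF-7, correctly reflecting its twofold higher activity.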